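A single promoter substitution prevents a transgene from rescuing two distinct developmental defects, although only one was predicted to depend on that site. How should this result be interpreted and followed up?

Most likely the site is needed for overall expression, or for expression in both tissues, so the prediction was too narrow. Alternatively, the second defect follows from the first, or the transgene is faulty or barely sufficient.

- Sequence the whole construct and compare several independent lines with the intact control, to exclude stray mutations and silencing.
- Check that the intact construct rescues each defect fully. If it uses a trimmed distal enhancer, retest with several kilobases of native flank, which at some loci makes the site dispensable for one process.
- Measure transgene expression in both tissues before the defects appear, ideally in a wild-type background. Loss in both suggests a shared or core promoter element, while loss in only one suggests a knock-on effect.
- Test a different substitution at the site, since the first may have created a repressor site or hit an overlapping motif.

Then restore expression only in the predicted tissue. If both defects disappear, the second is probably downstream. Until you edit the native site, conclude only that this substitution prevents both rescues in this construct.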